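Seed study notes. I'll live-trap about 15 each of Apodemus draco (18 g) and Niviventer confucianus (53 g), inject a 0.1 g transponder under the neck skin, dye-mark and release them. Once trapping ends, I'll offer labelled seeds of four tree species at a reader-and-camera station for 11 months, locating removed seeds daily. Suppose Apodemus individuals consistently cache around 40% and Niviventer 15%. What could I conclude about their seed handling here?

The transponder is the first thing I would weigh up, since it could hurt or burden the animals. At 0.1 g, it is about 0.6% of an Apodemus's mass and 0.2% of a Niviventer's, less than ordinary daily changes in gut contents. Injection may cause a few days of soreness, and capture and dye may prompt some extra grooming, but you only offer seeds after trapping ends. To explain a consistent 25-point gap across an 11-month study, marking would need a large, lasting effect that differed between species. That is very unlikely.

The seed labels do more than identify seeds. They add weight, handling odour and a visual cue, and any attachment hole may make the shell easier to open. Both rodents meet the same labels, however, and a light label should hinder the smaller animal more, if either, whereas that is the one caching more. Labels might shift the absolute rates or speed up pilfering, but they are a poor explanation for this contrast.

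Labels can also be bitten off or disappear down burrows, so you might recover one species' caches more readily. If Niviventer really cached 40%, you would have to miss nearly two-thirds of its caches while finding almost all those of Apodemus. Daily searches limit such losses, and a shortfall that large would be obvious in your tally of missing seeds, which should remain a separate fate.

You could conclude that, at this station and with these four seed species, Apodemus individuals cache a substantially larger share of the seeds they handle, roughly 2.7 times that of Niviventer. This makes Apodemus the more promising disperser per seed handled. Its total contribution to regeneration also depends on visit rates and cache survival, and a comparison of two species cannot establish body size as the cause.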